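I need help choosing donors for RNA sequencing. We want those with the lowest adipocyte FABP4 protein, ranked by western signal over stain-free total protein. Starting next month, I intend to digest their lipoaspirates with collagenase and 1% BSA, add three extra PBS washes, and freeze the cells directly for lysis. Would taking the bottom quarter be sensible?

Your bottom quarter could partly reflect which preparations retain the most albumin. BSA can survive those washes and count toward total protein, lowering normalized FABP4 without making the lanes look unusual.

Make both the collagenase solution and the washes without BSA. Check cell yield and integrity on the first lipoaspirate, since the evidence that yield is unaffected is slim. Then load 10 µg per lane and normalize to the stain-free image taken just after transfer. Choose your sequencing donors from that BSA-free ranking.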